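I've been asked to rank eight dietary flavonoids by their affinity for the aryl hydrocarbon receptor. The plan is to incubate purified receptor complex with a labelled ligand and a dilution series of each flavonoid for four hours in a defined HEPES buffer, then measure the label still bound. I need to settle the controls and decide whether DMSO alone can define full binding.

The receptor here is purified and sits in a buffer whose ingredients I know. That settles the baseline question.

I would be wary of vehicle wells in a cell assay. There is a HepG2 AhR reporter line in which serum-free DMEM gives a few hundred times the signal of PBS, with FBS hiding a changeable fraction. For that work I'd move short exposures into PBS or adult human serum. My tubes contain neither culture medium nor living cells, so that background has no way in.

The ordinary competition controls will do. I'll hold DMSO constant across all tubes, measure total binding with vehicle alone, and measure nonspecific binding with an excess of unlabelled reference ligand. Percent specific binding is then 100 × (sample − nonspecific)/(total − nonspecific). I'll keep the receptor and labelled ligand concentrations the same throughout so that the fitted IC50 values are comparable.

I'll let the DMSO tubes define full binding and run all eight curves in the HEPES buffer.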